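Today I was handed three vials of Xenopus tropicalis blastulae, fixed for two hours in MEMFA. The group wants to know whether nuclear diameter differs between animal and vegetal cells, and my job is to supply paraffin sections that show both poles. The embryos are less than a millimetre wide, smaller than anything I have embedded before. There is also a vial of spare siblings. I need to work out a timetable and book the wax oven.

My first thought is thirty minutes of xylene, since they are tiny and I was taught that longer makes tissue brittle. But diameter is a poor guide here. Those vegetal cells are full of yolk, and yolky early Xenopus embryos reportedly section better when cleared overnight. Perhaps alcohol lingers among the yolk platelets and obstructs the wax, although that has not been tested. If the vegetal half drops out, I lose half my comparison.

On Monday afternoon I will start 24 hours in 70% ethanol. On Tuesday I will follow with absolute ethanol and then absolute isopropanol, an hour apiece. **At 6 pm they go into pure xylene, on the bench, for 12–16 hours.** At 8 on Wednesday morning they get a single hour in 65°C paraffin, and then I embed them for 8–10 μm sections.

This advice rests on one lab's impression, with no figure for the gain, so the spares go first. I will look for attached vegetal yolk and an unbroken blastocoel roof. Crumbling would send me looking for incomplete processing before I blamed the long soak.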